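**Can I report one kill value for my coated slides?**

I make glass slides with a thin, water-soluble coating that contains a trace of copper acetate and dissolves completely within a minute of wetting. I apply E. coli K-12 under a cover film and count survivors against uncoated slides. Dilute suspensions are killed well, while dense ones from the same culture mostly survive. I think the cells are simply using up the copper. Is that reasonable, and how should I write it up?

Report log10(control count / coated count) separately for each density, and give copper depletion as the likely explanation.

Your reasoning would be doubtful on metallic copper, where wet-film log reductions can remain similar across a wide density range, perhaps because the metal keeps supplying ions. Reports on that are mixed, so test several densities together if you ever move to metal.

Your coating, however, releases its entire small supply at once. More cells means less copper for each, so the ordinary interpretation fits. State the copper loading, film volume and contact time beside each value.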